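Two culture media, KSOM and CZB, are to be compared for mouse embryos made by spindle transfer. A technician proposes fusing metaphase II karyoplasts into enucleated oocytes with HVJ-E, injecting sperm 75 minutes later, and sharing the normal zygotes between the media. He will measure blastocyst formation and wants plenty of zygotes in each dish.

**1. What could leave him short of zygotes?**

Transfer and recovery before injection lowers normal fertilization by some 20 percentage points. Some oocytes also restart meiosis without sperm.

**2. What should he do instead?**

He should inject intact recipients and swap spindles straight afterward, keeping fertilization close to that with injection alone.

**3. How should he confirm the choice?**

Outcomes vary by laboratory, so he should repeatedly run both orders and injection-only controls on age-matched oocytes, scoring normal zygotes per survivor. If injecting first is dependably better, he should use it for both media.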